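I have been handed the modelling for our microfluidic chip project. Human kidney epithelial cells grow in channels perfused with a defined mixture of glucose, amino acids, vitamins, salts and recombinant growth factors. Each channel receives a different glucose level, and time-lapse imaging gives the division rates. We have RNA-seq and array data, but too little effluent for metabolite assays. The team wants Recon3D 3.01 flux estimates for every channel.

My first question is where the membranes come from, since the feed contains no lipid. Perfusion does nothing to change the model's problem here. It builds phospholipids from Rtotal, Rtotal2 and Rtotal3, placeholders that it cannot make from real fatty acids. If I keep the defaults, a triglyceride sink will supply them, along with carbon and energy we never pumped in. If I shut it, no channel will grow. The network needs mending before I fit anything.

I will shut every sink and demand, allow only oxygen and feed ingredients in, and keep secretion as shipped. Then I will add three cytosolic reactions:

- stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

The even split is a guess. If we obtain a fatty acid profile, I will reweight it while conserving CoA.

One unavailable donor would stall the whole pool, so each gets a temporary demand test. Linoleoyl-CoA would be the wrong octadecadienoyl isomer, as these cells cannot synthesise linoleate. After that, I need to see phospholipids and biomass being made, and no ATP or carbon appearing when all uptake is off.

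The channel comparison comes last. I have no measured uptake, and limits based on supply may make growth track glucose too closely. If imaging shows a plateau that the model misses, I will use expression limits. A single zero can stop growth, so I will replace zeros with the RNA-seq median times the gene's intensity relative to the array median. Unmatched genes get the highest observed value. Reaction scores add across isoenzymes and take the lowest subunit. Every allowed direction is capped at α × score, except in reactions without genes, and I will reduce α from a nonlimiting start until the pattern fits.

That is only calibration, so I will reserve an independent chip run for validation and label the lipid fluxes as unverified.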